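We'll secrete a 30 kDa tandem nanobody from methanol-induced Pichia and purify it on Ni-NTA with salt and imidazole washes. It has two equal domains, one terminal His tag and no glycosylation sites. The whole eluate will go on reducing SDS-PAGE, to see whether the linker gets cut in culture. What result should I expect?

You are examining a preparation by a method that reports only polypeptides, so small compounds clinging to the product will go unseen. With Pichia nanobodies, a yellow pigment can persist through your washes. Removing it takes 20 column volumes of 1% LDAO detergent and 30 of plain buffer, as Triton X-100 won't shift it.

That blind spot misleads only when a clean lane is taken to mean a clean sample, however. You are asking about chain length, and pigment cannot make a severed linker look whole on a denaturing gel.

Purify as planned, even if the eluate is yellow. Expect intact protein near 30 kDa, and a tagged fragment near 15 kDa if the linker is cut.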